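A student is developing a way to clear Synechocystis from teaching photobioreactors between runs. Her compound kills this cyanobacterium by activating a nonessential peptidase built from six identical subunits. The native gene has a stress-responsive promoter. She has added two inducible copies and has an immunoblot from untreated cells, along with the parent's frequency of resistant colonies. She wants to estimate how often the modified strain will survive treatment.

**What survivor count should she plan for?**

She should multiply the cells treated by the parental frequency. Cubing that frequency assumes that all three loci must fail. However, a missense subunit that assembles badly can hold normal subunits in dead complexes, so one altered locus may be enough and escape may be no rarer.

**What does her blot leave unanswered?**

It misses each locus's contribution during exposure, when stress could raise native output far above both additions. She should blot parent and modified cells given no additions, inducer alone, compound alone and both. Mutations at the most expressed locus should provisionally give high resistance, and those at weaker loci intermediate resistance. Sequencing each copy and promoter tests that assignment.

**How can she tell whether this applies here?**

Support is thin and comes from a different organism, so she should compare resistance frequencies in independent cultures of both strains, reconsidering the design if they match. To test trapping, she can assay fixed wild-type peptidase with a onefold to fourfold amount of mutant protein, using an unrelated protein as a control.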